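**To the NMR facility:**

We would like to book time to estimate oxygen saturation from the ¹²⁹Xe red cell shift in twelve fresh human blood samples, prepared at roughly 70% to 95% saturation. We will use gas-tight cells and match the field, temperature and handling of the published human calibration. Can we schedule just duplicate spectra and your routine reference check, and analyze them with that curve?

**Reply:** Air leaking in while samples queue would be most people's concern, but your gas-tight cells take care of it.

Your schedule does rest on someone else's calibration. That causes trouble when new samples differ from the originals in a property on which the curve depends. In pigs, for example, the red cell shift runs the opposite way, and appears to fall about 2 ppm from 40% to 100% inspired oxygen with hemoglobin already saturated and the membrane peak stationary. Pig work therefore needs time for its own calibration against arterial oxygen pressure.

Your blood is human, below full saturation, and measured under the curve's own conditions, so the established rise with saturation applies. Book the twenty-four spectra and the routine check, average each pair, and read saturation from the published curve.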